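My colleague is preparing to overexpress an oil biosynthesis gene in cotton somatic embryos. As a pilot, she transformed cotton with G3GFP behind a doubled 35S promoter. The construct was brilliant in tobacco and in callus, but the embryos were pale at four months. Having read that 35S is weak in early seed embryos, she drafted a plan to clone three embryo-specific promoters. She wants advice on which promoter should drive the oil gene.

She should keep doubled 35S for now and change the reporter. Her pilot treats green brightness as a direct measure of the promoter, but G3GFP itself tends to go pale as cotton callus forms embryos. With the same vector and promoter, sfGFP and Clover remain strong at four months. The reason is unknown, but general promoter inactivity cannot explain it. Weak activity in early zygotic embryos also does not predict what somatic embryos will do.

The following work would give her a sound basis for choosing.

1. She should put sfGFP or Clover into the existing vector, changing nothing else. If she later wants a red marker, tdTomato suits screening and the smaller mCherry suits fusions, whereas mRuby2 is too faint to rely on.
2. After a quick transient check that the plasmid works, she should regenerate it alongside G3GFP and an empty vector.
3. She should photograph several independent lines as callus, stage-matched embryos and regenerated organs, using constant settings. After subtracting empty-vector background, she should divide the G3GFP signal by the reference signal. If this ratio drops across lines while the reference stays bright, the variant is the likely cause and doubled 35S remains a reasonable choice. If both fade, investigating the tissue and other promoters is justified.
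4. Meanwhile, she should test her pale embryos by PCR for the transgene and by western blot for the protein, before describing them as silenced.
5. In any plants taken to seed, she should confirm that fluorescence follows the transgene into the next generation.

The expected ranking is qualitative and rests on one cultivar, with insertion effects not ruled out, which is why her own independent lines matter. She will still need to measure expression of the oil gene directly, but pale G3GFP alone does not justify cloning three promoters.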